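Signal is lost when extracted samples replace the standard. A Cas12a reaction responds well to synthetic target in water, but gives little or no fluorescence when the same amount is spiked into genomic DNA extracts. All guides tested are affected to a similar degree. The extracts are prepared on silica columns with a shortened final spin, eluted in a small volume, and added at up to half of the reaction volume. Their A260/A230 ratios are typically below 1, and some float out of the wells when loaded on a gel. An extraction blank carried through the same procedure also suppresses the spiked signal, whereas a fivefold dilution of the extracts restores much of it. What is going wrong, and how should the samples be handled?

Wash buffer is carrying over from the columns and inhibiting Cas12a. Floating samples indicate ethanol, the low A260/A230 suggests guanidine salts too, and the inhibitory blank rules out the genomic DNA itself.

Add a second ethanol-based wash, empty the collection tube, and spin the column dry at full speed for 2 to 3 minutes. Move it to a clean tube, leave it open for 5 minutes, then elute in at least 50 µL of water or 10 mM Tris. Keep extract to about 10% of the reaction.

Existing extracts can be diluted or, if target is scarce, cleaned up with magnetic beads. Warming them uncapped removes ethanol but leaves guanidine.

The fix has worked when a spiked extraction blank matches the standard in water. Keep a spiked control for each sample to catch residual inhibition.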